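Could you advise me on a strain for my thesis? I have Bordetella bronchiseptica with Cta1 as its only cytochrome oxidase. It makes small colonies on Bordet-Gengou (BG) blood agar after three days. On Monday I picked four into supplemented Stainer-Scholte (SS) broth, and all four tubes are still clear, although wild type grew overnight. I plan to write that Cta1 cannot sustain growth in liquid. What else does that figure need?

It needs cultures started from SS agar. This strain fails in SS broth when picked straight from BG, but grows much like wild type after one passage on solid SS. Your clear tubes therefore cannot show that Cta1 is insufficient.

Pour SS plates with about 1.5% agar and your usual supplement. Revive the mutant on BG for 72 hours at 37°C, starting wild type a day later, and check hemolysis. Restreak both on the SS plates and look daily, allowing perhaps two or three days. Pick single colonies into at least three broth starters per strain and shake at 37°C. Dilute the grown starters to an OD600 of 0.1, then follow turbidity and viable counts. Expect stationary phase at around 12 to 18 hours.

The extra plate lets cells meet defined nutrients before they meet liquid, although nobody knows why it helps. The evidence is qualitative and from one background, so include tubes inoculated at equal density from each agar. Claim a defect only if both routes fail. If the mutant recovers, sequence it against its parent stock to check for suppressors.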